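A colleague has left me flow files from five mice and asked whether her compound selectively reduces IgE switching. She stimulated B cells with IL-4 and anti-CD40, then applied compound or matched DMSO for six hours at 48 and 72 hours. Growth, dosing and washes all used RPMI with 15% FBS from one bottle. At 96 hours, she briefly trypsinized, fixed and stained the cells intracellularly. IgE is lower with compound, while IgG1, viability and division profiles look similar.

A hasty answer could wrongly dismiss this result as a medium artifact because the schedule and pattern look familiar. When mouse B cells spend two six-hour periods without serum, they lose the glucocorticoids that support IgE switching, and IgE drops while IgG1 barely moves. In that setting, I would supply about 100 ng/mL corticosterone or dexamethasone during the gaps.

Her cells, however, had 15% FBS from the same bottle throughout, including dosing and washes. Their steroid supply was never interrupted. There is nothing to replace, and adding steroid could lift IgE above its normal baseline. The ordinary comparison with vehicle is right, so I will proceed as follows.

1. I will gate live, single B cells and apply the same IgE and IgG1 gates to both conditions. Her trypsin step removed receptor-bound IgE, so cells that merely captured antibody should not count as switched.

2. I will average any replicate wells within each mouse and condition. That leaves five independent pairs.

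3. For each mouse, I will divide the IgE percentage with compound by the percentage with DMSO, then do the same for IgG1.

4. I will take logarithms of those ratios, calculate their means and 95% t intervals, and transform back. Percent inhibition is 100 × (1 − ratio).

5. To test selectivity directly, I will subtract each mouse's IgG1 log ratio from its IgE log ratio and calculate an interval for the mean difference. Significance for one isotype alone would not establish that they differ.

6. I will tabulate viability and division for each pair to confirm that neither explains the decrease.

If the intervals support an IgE reduction exceeding any IgG1 change, I will tell her that the compound selectively lowers IgE switching in these mouse cultures. Its mechanism remains open, but her present question needs no additional culture.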